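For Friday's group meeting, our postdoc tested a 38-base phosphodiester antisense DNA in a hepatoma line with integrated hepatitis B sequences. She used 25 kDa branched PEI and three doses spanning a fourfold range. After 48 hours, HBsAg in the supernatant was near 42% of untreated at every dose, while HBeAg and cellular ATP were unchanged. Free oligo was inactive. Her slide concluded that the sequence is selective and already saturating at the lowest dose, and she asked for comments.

Numbers like these can arise simply from putting DNA of this length into branched PEI. The resulting complex can lower secreted HBsAg by a little over half without targeting, often with little dose dependence, while HBeAg and viability remain intact. Her plateau therefore does not demonstrate potency, and steady HBeAg does not demonstrate sequence selectivity.

The deciding experiment is the same dose series with a non-targeting, single-stranded phosphodiester 38-mer at the same PEI-to-DNA mass ratio. Free oligo cannot stand in for it, nor can PEI by itself or with plasmid, since none reproduces the effect.

At each dose she should compute 1 − T/C, dividing the antisense signal by the control signal. Were the control at 44%, her specific knockdown would be about 5%. Both raw percentages belong on the slide, as the correction assumes multiplicative effects. The background is poorly mapped across cell lines, so she must measure her own.

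She should also check the target transcript and switch carriers, confirming uptake by fluorescence. Unchanged RNA and suppression only with PEI would point to the complex.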